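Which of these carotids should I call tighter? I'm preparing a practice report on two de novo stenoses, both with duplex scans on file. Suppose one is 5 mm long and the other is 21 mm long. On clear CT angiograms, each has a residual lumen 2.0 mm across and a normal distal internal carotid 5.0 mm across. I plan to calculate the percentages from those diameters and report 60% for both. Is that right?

Marking the 21 mm lesion up or down for its length would introduce an error into a correct answer. Both are 60% stenoses.

Length becomes a concern when you infer narrowing from Doppler speed. Among de novo carotid stenoses of 50% or more, the longer ones can read slightly faster and so appear tighter. The reason isn't settled, and labs disagree about the finding, which is why a department must test it on its own patients before adjusting any velocity grade.

Your percentages come from diameters measured on CT. Jet speed appears nowhere in the calculation, so that concern cannot affect them.

Check that you measured perpendicular to the vessel, at the narrowest point and at a normal distal segment beyond the bulb. Then use the usual NASCET formula:

Stenosis = (1 − residual diameter / distal diameter) × 100.

For each artery, that is (1 − 2.0/5.0) × 100 = 60%. Give the lengths in your description of the plaques, and report the same grade for both.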